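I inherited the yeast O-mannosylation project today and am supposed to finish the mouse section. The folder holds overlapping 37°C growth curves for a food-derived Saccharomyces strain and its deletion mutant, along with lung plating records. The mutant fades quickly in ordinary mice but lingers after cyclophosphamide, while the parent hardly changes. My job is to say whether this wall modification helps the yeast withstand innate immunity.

I can't say yet. Those curves cover only 37°C, whereas mice reach about 37.8°C nightly, possibly enough to stall this mutant. Cyclophosphamide can take roughly a degree off, which could help the mutant alone.

I need mutant growth divided by parent growth from 36 to 39°C, plus day and night core temperatures with and without the drug. If cooling favors the mutant, I'll warm treated mice to control temperatures. Rescue that survives would suggest immunity or another drug effect. Rescue by cooling is thinly documented, so I won't assume it either.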